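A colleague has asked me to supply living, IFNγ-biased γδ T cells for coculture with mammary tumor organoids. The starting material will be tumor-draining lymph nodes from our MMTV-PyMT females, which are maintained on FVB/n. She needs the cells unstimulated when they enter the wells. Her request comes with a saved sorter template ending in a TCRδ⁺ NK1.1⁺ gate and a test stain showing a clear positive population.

The FVB/n background is what catches my eye. Her template makes sense for C57BL/6J, where NK1.1 is higher on the CD27⁺ cells that tend to produce IFNγ. In FVB/n nodes and lung, the association flips toward CD27⁻ cells that favor IL-17. Her clear stain tells me only that the antibody binds, and I could be enriching the opposite subset for her organoids.

I'll rebuild the template to take viable single lymphocytes that are CD45⁺, CD3⁺, TCRδ⁺ and CD27⁺, drawing the last gate from a control lacking only CD27. NK1.1 will be recorded without deciding what gets collected. CD27⁻ cells can go into comparison wells. Swapping in NKG2D wouldn't help, as it favors CD27⁻ cells in both strains.

The reversal is not widely documented, and I can't assume that tumors leave the pattern intact. On a practice sort, I'll view NK1.1 against CD27 and treat some of each fraction with PMA, ionomycin and brefeldin A for three hours. Intracellular IFNγ and IL-17A will tell me how much enrichment I can promise her.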